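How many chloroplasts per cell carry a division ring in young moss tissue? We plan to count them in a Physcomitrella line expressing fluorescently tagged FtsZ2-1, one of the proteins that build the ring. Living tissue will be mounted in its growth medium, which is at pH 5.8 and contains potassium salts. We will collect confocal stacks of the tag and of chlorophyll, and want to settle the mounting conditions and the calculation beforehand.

Each image records protein in its immediate surroundings, so start by identifying those. Physcomitrella FtsZ2-1 purified from E. coli is surrounded by buffer, and aggregates when that buffer is acidic, neutral or high in salt. Here the protein stays inside living chloroplasts, which regulate their own contents. It is never purified or dissolved in the mounting medium, so the medium needs no adjustment.

The mean follows directly: divide the number of ring-bearing chloroplasts by the number of completely imaged cells. Mount the tissue at pH 5.8 and count as planned.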